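How can the best root colonizer give a mediocre count? According to today's reading, clumping Bacillus strains build thick films on seedlings in liquid culture, and the rinse before counting tears much of that growth away. Strains that stay dispersed are flattered by comparison.

Then there is vimentin, a cell scaffolding protein that zinc gathers into big bundles. They are obvious on an unwashed slide, yet scarce on electron microscope grids, probably because they attach badly or get blotted off. If so, both procedures lose the most striking examples of the very thing being sought.

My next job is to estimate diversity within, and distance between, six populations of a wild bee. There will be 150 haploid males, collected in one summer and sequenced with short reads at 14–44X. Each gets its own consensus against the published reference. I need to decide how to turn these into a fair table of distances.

Somewhere I'll have to reject unreliable data, and if rejection tracks the quantity I want, the leftovers won't represent it. My rinse would be a rule that every male must have a call at a site. My clumps and bundles would be the divergent stretches, where reads map worst. I'd expect understated diversity, and might call healthy populations genetically depleted. I can't just leave everything untouched, as on the slide, because shallow genomes already tend to look too similar.

In fruit flies, demanding complete sites disguises this depth bias while removing most variation and favouring the reference. For bees that's a suspicion, so I'll tighten the requirement gradually and see whether per-site diversity falls. For the actual table, I'll plot distance to the reference against depth and find where it levels, without borrowing a fly cutoff. Males above that point go in, each pair compared wherever both have calls. The rest get compared only with males of matching depth.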